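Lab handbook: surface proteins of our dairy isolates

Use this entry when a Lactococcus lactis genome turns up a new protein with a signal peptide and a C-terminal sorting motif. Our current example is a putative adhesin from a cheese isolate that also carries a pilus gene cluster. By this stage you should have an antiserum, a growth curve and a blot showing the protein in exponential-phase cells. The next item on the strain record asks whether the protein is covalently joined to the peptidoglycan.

Most people begin by washing wild-type cells, digesting their walls, and calling the protein covalent if it appears only in the digest. However, washes break only some non-covalent interactions, and digestion also frees tightly bound or trapped proteins. A protein can pass that entire test in cells with no sortase, so the first step below matters most.

1. Grow the wild type beside a sorting-motif mutant or a strain lacking all sortases. This reveals how the protein behaves when sortase cannot attach it. Removing only the housekeeping enzyme may leave the pilus sortase active.
2. Include a deletion of the adhesin gene, because the antiserum may recognize other proteins.
3. Harvest the cells and save the medium, where unanchored protein may accumulate.
4. Treat separate aliquots with 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour) and buffer alone. Detergent and salt release different proteins, while buffer reveals losses from handling.
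5. Digest another aliquot with mutanolysin in 0.5 M sucrose with protease inhibitors. Sucrose protects the protoplasts, although their survival does not identify the bond.
6. Load equal cell equivalents, calculated as optical density times culture volume, so that lanes are comparable. Probe for a known non-covalently bound protein to confirm that the washes worked.
7. Compare the strains in every fraction. A shift into the mutant's medium or washes supports anchoring, even when its digest retains a strong band.
8. If the strains match, fractionation cannot decide. Test whether the protein stays with purified walls after boiling in SDS, or identify the linked peptide by mass spectrometry, which demonstrates the bond directly.

Record a shift as "sortase-dependent anchoring" or "motif-dependent anchoring," according to the mutant used. With wild-type data alone, enter "tightly wall-associated; strong non-covalent binding not excluded." How often proteins mimic anchoring is unknown, so run the control for each new target.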